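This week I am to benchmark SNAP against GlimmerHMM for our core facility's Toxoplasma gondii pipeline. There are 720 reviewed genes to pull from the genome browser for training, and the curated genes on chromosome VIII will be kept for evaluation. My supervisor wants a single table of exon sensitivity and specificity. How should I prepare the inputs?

The same genes can train a better or worse SNAP model depending on how much DNA comes attached. For a T. gondii set of this size, stretching each flank from 250 to 1,000 bases knocks up to roughly ten points off both columns of my table. A loss like that can swallow everything gained by curating four times as many genes. GlimmerHMM's exon figures hardly budge, so one generous download would make SNAP look worse than it needs to.

Could I just cut everything to 250? GlimmerHMM would keep nearly all its exon accuracy, but by 1,000 training genes it pays about five points per nucleotide, and the facility will want to reuse these models. Separate files cost me very little.

Perhaps the extra sequence skews SNAP's picture of the DNA between genes, though that is only a guess. My decision doesn't depend on it. I'll download 250-base flanks for SNAP and 1,000-base flanks for GlimmerHMM, verify the coordinates, and score exons within chromosome VIII's curated genes by matching both ends.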